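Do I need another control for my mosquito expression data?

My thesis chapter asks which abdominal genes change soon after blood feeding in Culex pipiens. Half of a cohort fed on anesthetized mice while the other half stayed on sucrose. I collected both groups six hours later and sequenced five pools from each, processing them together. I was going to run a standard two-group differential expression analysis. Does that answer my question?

Yes, go ahead. An extra group is needed when an artificial meal contains heat-inactivated serum or plasma, since heating can remove responses that untreated blood would trigger. Your females fed on living mice, so their meal never underwent that treatment. Fit your usual count model with pools as replicates, compare blood-fed with sucrose-fed females, and report fold changes with confidence intervals and false discovery rate correction. You can describe the differences as the response six hours after feeding on mice. A heated-serum group would answer a separate question.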